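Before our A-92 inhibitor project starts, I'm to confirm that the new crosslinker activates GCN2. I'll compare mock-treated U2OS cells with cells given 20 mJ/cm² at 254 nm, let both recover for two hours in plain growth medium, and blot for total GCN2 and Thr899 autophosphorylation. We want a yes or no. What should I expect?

One strong stimulus and one band make me pause, because an easily filled readout can disguise lost activity. Crippled bacterial sensor kinases can still give a full reporter response that way. Thr899 can likewise outlast substrate phosphorylation under A-92, though labs differ and that needs checking whenever a dose is chosen.

But that error requires a partial loss to overlook. These dishes contain no inhibitor, and I'm only asking whether the kinase switches on, which is just what Thr899 reports.

If the crosslinker works, I expect a stronger phospho-GCN2 band after irradiation, with similar total GCN2. I'll run the blot as planned and take a clear increase as a yes.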